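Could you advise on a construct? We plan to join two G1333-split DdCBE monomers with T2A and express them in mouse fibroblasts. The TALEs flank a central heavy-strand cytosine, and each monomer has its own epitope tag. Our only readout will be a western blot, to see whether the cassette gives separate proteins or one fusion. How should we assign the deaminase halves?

You are mounting unlike halves of an enzyme on either side of a two-stranded target. That choice influences which strand gets edited, probably by setting how the enzyme faces the helix, and it matters whenever the result depends on editing a particular base. To mutate your cytosine efficiently, you would put G1333-C on the TALE recognizing the opposite, light strand.

Your result, however, is a band size. T2A separates the monomers during translation, before either meets mitochondrial DNA, so even a pair that edits poorly will answer the question. Assign the halves in whichever way is easier to clone, probe for both tags, and compare the monomer bands with any band at their combined size.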